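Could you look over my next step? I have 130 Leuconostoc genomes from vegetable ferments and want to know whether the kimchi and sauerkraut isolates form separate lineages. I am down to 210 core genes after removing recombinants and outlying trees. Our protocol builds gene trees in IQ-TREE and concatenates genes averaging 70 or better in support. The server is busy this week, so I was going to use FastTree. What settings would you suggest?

The natural move is to turn 70 into 0.7 and carry on, but that could leave you with almost no filter. FastTree gives much more generous SH-like values than IQ-TREE's SH-aLRT. With close relatives like yours, it might keep nine genes in ten where your protocol would keep about half.

I would use `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, giving each free core one gene. Budget about five times as long as a FastTree run, and limit models with `-mset` if necessary. Average the internal supports, zeros too, divide by 100 and apply 0.7.

If that won't fit, run double-precision `FastTree -nt -gtr -gamma` and also put about 50 representative genes through IQ-TREE. Pick the FastTree cutoff, probably a higher one, that gives the fewest disagreements. This shortcut is unvalidated, so check it on fresh genes and return to IQ-TREE if the rankings diverge badly.

Then build the concatenated tree in IQ-TREE with model selection and several independent searches. Compare it with the 210-gene tree, since filtering need not improve accuracy, and state your program, model, cutoff and proportion kept.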